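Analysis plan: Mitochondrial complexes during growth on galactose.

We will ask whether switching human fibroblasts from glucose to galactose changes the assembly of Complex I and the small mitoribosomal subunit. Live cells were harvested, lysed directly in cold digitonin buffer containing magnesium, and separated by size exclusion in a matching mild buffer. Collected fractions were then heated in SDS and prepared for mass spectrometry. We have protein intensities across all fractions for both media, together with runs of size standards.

Locate each complex's assembled peak first, using standards run in the same mild buffer. We expect both targets at roughly a megadalton or above, allowing for bound detergent, respiratory supercomplexes and whole mitoribosomes.

Assembled size becomes an unsafe guide when formaldehyde-fixed cells are extracted and separated in SDS. Survival then depends on covalent links, which can be insufficient for complexes in or facing the matrix even when cytosolic complexes hold. Our samples were separated natively and met SDS only after collection, when elution positions were already set. No crosslinking controls are needed, and the ordinary analysis applies.

We will exclude the void, calculate the median pairwise Pearson correlation among each complex's subunits, and confirm that their shared peak lies at a plausible size. For each subunit, we will divide intensity in the assembled peaks by total intensity across the resolved fractions. We will compare that proportion between media across biological replicates. A reproducible shift toward late fractions will be read as reduced assembly or stability.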